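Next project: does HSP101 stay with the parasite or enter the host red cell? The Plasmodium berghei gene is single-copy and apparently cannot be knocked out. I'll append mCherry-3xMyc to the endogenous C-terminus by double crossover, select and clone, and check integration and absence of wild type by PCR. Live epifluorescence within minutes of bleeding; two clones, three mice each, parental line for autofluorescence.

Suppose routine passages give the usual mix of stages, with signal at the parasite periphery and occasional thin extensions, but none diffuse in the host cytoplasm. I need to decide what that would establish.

The obvious reading is that HSP101 stays with the parasite, in a pattern consistent with the parasitophorous vacuole and its tubular extensions.

Could the bulky tag be trapping a protein that normally enters the host cell? The gene appears essential, and the tagged copy is the only one in these clones. Serious mislocalisation should therefore kill or impair them, yet both passage routinely with the usual stages, so the fusion evidently works where it is needed. Prompt live imaging avoids fixation artefacts, and the parental line accounts for autofluorescence.

The reading holds. Functional HSP101 resides at the parasite periphery and in extensions from it, with no detectable export into the red cell cytosol.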